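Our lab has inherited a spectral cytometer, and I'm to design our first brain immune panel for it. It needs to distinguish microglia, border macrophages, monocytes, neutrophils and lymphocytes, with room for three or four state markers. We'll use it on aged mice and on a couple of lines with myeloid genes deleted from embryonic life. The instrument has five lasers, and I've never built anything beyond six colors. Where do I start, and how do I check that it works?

Start with a lineage backbone, then add state markers once it works.

1. Try CD45 BUV395, CD11b BV605, CX3CR1 BV785, CD64 PE-Cy7, P2RY12 PE, CD206 APC, Ly6C BV711, Ly6G BUV737, CD3 BUV805, CD19 BUV661, NK1.1 PE-Cy5 (strain permitting) and Zombie NIR. Check similarity and spreading in your instrument's panel tool.
2. Add CD11c, MHC II and CLEC7A on bright remaining dyes. Avoid dim markers near FITC and BV510, where aged microglia autofluoresce strongly.
3. Perfuse, dissociate cold and remove myelin with 30% Percoll. Titrate antibodies on brain, using Fc block and Brilliant Stain Buffer.
4. Run single-stain references, treated like your samples, plus unstained brain for each age and genotype for autofluorescence extraction.
5. Gate Ly6G-positive neutrophils, Ly6C-high monocytes and lymphocytes first. Among CD64-positive cells, separate microglia from border macrophages using CD206, MHC II and P2RY12 together. Keep CD45 gates generous and don't require P2RY12, because aging and deletions can shift both. Inspect the entire CD11b range before setting a threshold. After developmental Arp2/3 loss, microglia can stay CD45-low while some lose much of their CD11b. Your lines may differ, but if they split, gate and report both populations.
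6. Pilot young, aged and knockout brains, with spleen as a positive control. Use fluorescence-minus-one controls for state markers and CD11b. Slanting negative populations usually mean a poor reference or mismatched autofluorescence.

Finally, account for all live CD45-positive cells and compare with IBA1 sections, validating IBA1 against nuclear PU.1 in the knockouts because it can also fall. If microglia seem to vanish only by flow, check the gates and recovery before concluding they are depleted.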